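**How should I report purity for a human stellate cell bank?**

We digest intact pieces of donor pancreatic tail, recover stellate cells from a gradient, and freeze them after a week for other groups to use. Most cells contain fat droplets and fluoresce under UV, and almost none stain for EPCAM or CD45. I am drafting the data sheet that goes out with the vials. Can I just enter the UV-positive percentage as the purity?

**Best answer**

Counting retinoid-positive cells and ruling out epithelium and leukocytes is customary, but it overlooks mesothelium. Your intact pieces bring that surface layer into the digest. In mouse preparations, mesothelial cells can pass the same tests while making up something like a third of the culture. The evidence is thin even in mice, so measure your human batches directly.

At the freezing stage, run qPCR for MSLN and UPK1B alongside the fibroblast gene DPT. Substantial expression of the first two points to a mixture. To get a percentage, stain an aliquot for GPM6A and divide positive cells by total nuclei. Validate the stain on a human section containing serosa, and try mesothelin if it performs poorly. KRT19 will not settle the matter, since both ducts and mesothelium express it.

Put the mesothelial fraction on the sheet. For mouse cells, the remedy is to add SCA1 selection to the sort, but SCA1 has no direct human ortholog. You would need to validate another gate and repeat these measurements on the sorted cells.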